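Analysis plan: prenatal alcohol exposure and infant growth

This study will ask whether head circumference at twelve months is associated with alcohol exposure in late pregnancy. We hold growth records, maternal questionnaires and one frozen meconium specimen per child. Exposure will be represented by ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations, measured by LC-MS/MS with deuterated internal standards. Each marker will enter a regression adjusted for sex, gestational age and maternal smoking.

EtS will be eluted first from 100 mg aminopropyl silica with ammonia in acetonitrile, which leaves EtG and meconium interferences on the sorbent. A single elution with ammonia in methanol would carry those interferences into the measurement, where they could obscure low concentrations and distort the association with growth.

Each conditioned cartridge will receive extract in 2:1 acetonitrile/methanol, a 1 mL methanol wash and three minutes of vacuum drying. EtS will be collected in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Interferences will then be discarded in 1 mL of 1% formic acid in methanol, followed by 1 mL methanol. This order is fixed because the dilute acid is only known to spare EtG after the ammonia step. After another three minutes of drying, EtG will be collected in 1 mL of 3% formic acid in methanol. The eluates will be evaporated separately to avoid forming ammonium formate, which suppresses the signal.

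Support for this cleanup is limited, so we will first assay all fractions from spiked meconium. Only concentrations from matrix-matched calibration will enter the regressions.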